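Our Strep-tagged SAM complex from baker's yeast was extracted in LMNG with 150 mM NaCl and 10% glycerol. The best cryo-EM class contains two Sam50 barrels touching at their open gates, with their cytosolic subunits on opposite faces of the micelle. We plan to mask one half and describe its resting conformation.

The cytosolic subunits face opposite ways, which they cannot do in mitochondria. The copies therefore paired after extraction, and their contact may hold the gates open. Masking cannot undo that, and discarding pairs wastes material. Since pairing can start when detergent arrives, include 200 mM arginine from solubilization through affinity elution, then omit it during size exclusion. It probably weakens nonspecific contacts. Conversion will be partial, so compare final concentrates made with and without it on blue-native PAGE, and interpret the gate from single particles.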